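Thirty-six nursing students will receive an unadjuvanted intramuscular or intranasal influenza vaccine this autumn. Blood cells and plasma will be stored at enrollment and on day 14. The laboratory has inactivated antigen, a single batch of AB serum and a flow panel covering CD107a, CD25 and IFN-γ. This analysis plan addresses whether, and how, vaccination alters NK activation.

The primary cellular endpoint will be background-subtracted IFN-γ, day 14 minus enrollment, calculated in intact and protein G-depleted portions of the batch and stratified by cytomegalovirus serostatus. Unchanged CD107a and CD25 will not imply failure, since the batch's antibodies support both beforehand. CD25 depends on IgG and type I interferon, without demonstrable IL-2 involvement.

The antibody endpoint will be CD107a with day 14 minus enrollment plasma, on the same enrollment cells, per vaccine type. Intramuscular vaccination may increase it. Because external evidence is mixed, tests will be two-sided, and analysts must confirm that depletion preserves IFN-γ.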